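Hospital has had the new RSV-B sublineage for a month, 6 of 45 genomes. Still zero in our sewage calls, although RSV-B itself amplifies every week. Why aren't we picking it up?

My first suspect is that your pipeline doesn't know the sublineage. Demixing tools only report what is in their barcode or reference set, so a new one usually gets counted as its parent. Run reads from the six hospital cases through your sewage pipeline unchanged. If they come back as something else, update the barcodes or add your own, check that they match your mapping reference, and reanalyze the month.

Next is missing coverage at the sites that distinguish it. RSV-B can amplify every week while the few informative amplicons fail. Inspect depth and allele counts at those positions in your sewage alignments, and compare the hospital genomes with your primers, since a mismatch can suppress the new sublineage while other strains keep depth looking healthy. Rebalance weak amplicons or spike in a matching primer.

If the mutations are there but uncalled, look at your frequency cutoff and whether similar lineages are being merged. Even with current barcodes and good depth, its share can go to a close relative, because circulating genomes differ from their lineage's single barcode and may share a neighbor's mutations. Test this by mixing hospital reads at about 13% with reads from your other local cases. If it is misassigned, try WEPP, which fits individual genomes from a full mutation-annotated tree and then sums by lineage. Use a current, lineage-labeled tree that includes your hospital genomes.

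Otherwise, you are probably sampling too few genomes, which is common with RSV in sewage. Six of 45 is about 13%, with a plausible range of roughly 5 to 27%. At 13%, five amplifiable copies per reaction would miss it at a given site half the time, however deeply you sequence. You need about 22 copies for a 95% chance of including one, or 60 if its share is 5%. Estimate your input by digital PCR, allowing for fewer copies being intact across a whole amplicon. If it is low, concentrate more sewage or try settled solids, and sequence three independent RT-PCRs.

Also ask where and when those six patients became infected. A ward cluster or referrals from outside the catchment would overstate its local share, and infants in diapers contribute little to sewage.

If none of this explains it, run a short amplicon spanning two or more defining mutations on stored extracts, with a diluted hospital sample as a positive control. Meanwhile, report it as not detected, with low-level circulation still possible.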